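Unrelated objects can make the same outline, so a measurement based on outline alone will take in some of the wrong ones. I've just read two examples. In bacterial cultures attacked by viruses, mutants lacking biofilm matrix form clumps, possibly pushed together by released polymers. An image routine tallies these as biofilm, flattering the mutants.

In pollen tests, a stain marks viable grains, but certain genotypes also show stained specks beside them, probably cytoplasm forced out. Each speck can be scored as another viable grain. As with the clumps, the error belongs to particular samples and so passes for biology.

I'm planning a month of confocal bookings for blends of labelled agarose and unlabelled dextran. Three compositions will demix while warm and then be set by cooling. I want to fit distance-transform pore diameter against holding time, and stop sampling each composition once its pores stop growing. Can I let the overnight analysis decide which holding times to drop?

That analysis would call every agarose surface a wall, including the surface of a droplet marooned in a pore. Such droplets would be my clumps or specks, except that they would lower the reading. If one composition collected them late in coarsening, I'd see a false plateau and cancel the very samples needed to follow its growth. I don't know that agarose does this, so I must look.

I'll give the first session to the longest holds of all three compositions. A size cutoff, which serves in both examples, could erase real pieces of wall, so I'll search for islands fully enclosed in 3D. Any that I confirm become pore space in a second mask. No time point gets dropped until the recalculated curve and hand measurements across the pores, ignoring droplets, both level off.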